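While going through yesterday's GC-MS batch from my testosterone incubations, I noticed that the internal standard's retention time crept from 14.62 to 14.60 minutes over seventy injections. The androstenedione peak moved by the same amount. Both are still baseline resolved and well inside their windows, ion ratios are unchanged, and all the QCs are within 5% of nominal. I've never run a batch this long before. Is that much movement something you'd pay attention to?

No, that is very good stability for seventy injections. A shift of 0.02 minutes is just over a second, or 0.14%, and tiny changes in carrier flow or column condition easily account for it. Both peaks moved together, so relative retention is essentially unchanged, and your resolution, ion ratios and QCs show that identification and quantification held up.

I'd accept the batch as it stands and be comfortable running that length again. Movement would deserve attention if it started carrying peaks towards the edges of their windows, or came with tailing or a falling response.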